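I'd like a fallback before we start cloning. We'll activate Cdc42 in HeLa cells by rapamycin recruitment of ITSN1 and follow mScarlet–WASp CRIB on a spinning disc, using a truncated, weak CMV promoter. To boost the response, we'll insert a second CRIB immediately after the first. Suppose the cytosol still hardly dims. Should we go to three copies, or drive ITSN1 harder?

Both options assume that the sensor binds too little, yet you will just have duplicated its binding domain. Duplication can promote a marginal side interaction into a lasting one. A probe may then move very little because much of it has already arrived.

Your two-copy design is prone to this. Directly adjoining WASp CRIBs occupy the plasma membrane in unstimulated HeLa cells, and a weak promoter doesn't stop them. The reason may be WASp's interaction with phosphoinositides, although that remains a guess. A small response could thus be blamed on poor activation when the baseline is at fault. More ITSN1 wouldn't repair that, and a third copy might worsen it.

Look first at the frames before rapamycin, beside cells expressing free mScarlet. Then change the arrangement: build CRIB–mScarlet–CRIB and dimericTomato with one CRIB, keeping your original single domain as the reference. Both new formats partly relieve prelocalization. Discard any with a strong resting rim, and image the others for about five minutes after activation. Expect the cytosol to lose around 15% with the single domain, 20% with the sandwich and 30% with the dimer. I'd begin with the dimer, and count it a success even though most of its fluorescence stays cytosolic.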